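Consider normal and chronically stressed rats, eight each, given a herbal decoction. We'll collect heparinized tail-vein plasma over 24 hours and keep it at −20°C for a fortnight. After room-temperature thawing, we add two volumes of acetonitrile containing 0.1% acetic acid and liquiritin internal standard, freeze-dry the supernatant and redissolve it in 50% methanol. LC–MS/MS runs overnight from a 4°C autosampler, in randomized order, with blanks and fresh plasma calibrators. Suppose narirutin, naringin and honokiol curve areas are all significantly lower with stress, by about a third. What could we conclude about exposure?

We are comparing stored samples with fresh calibrators, so any loss during freezing or thawing would make our concentrations read low. Could that create the difference? Both groups spend the same fortnight at −20°C and share the same work-up, and a common fractional loss cancels from their ratio. If each lost 10%, true areas of 100 and 67 would read about 90 and 60, still a third apart. Randomized injection likewise spreads any overnight loss across both groups.

To explain our result, stressed plasma would have to destroy an extra third of two flavanone glycosides and a chemically different biphenol, while spending nearly all its time frozen or deproteinized and cold. We have no good reason to expect such a large, selective loss.

We can therefore conclude that chronically stressed rats have about one-third lower plasma exposure to parent narirutin, naringin and honokiol over the 24 hours after dosing, whether through lower bioavailability, faster clearance or both.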